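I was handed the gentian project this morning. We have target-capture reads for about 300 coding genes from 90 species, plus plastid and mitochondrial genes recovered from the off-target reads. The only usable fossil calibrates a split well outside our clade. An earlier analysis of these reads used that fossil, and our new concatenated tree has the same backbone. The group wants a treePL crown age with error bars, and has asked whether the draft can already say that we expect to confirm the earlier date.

I can't promise that yet. Matching trees tell me about relationships, whereas the date depends on depths in substitutions per site:

crown age ≈ calibration age × crown depth / calibrated node depth.

If processing treats our distant outgroups or patchy samples differently from the rest, that ratio moves while the backbone stays put. The age could shift by tens of percent, even by more than half. Bootstrapping sites or genes would hide this, because every replicate inherits the same processing. For now, the draft should say that the age may change substantially.

Most of my effort therefore goes into rebuilding the matrix. I'll reproduce the earlier pipeline and align the same loci and samples in at least two defensible ways, one codon-aware. I'll filter each alignment to samples with at least 15%, 50% and 80% of the genes, adjusting those cutoffs to our recovery and keeping the taxa that define the crown and calibrated nodes.

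Every version needs fresh branch lengths, its own smoothing cross-validation and dated bootstrap replicates, all under the same calibration. I'll date the plastid and mitochondrial genes separately, staying wary of the slow, patchy mitochondrial set.

Wherever intervals fail to overlap, I'll compare depth ratios, inspect the outgroup alignments and long terminal branches, and change one processing step at a time. I'll repeat those comparisons on shared taxa, since filtering also alters sampling. Then I'll vary the calibration age and clock model on the preferred, youngest and oldest versions.

The group will get a table of every age and interval, with my preference based on data quality. The headline will be the spread across defensible analyses, labelled a sensitivity range, since it isn't a 95% interval.

The evidence for such large shifts is narrow, so I can't predict their direction or apply a correction. Only these runs will show how far our gentians move.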